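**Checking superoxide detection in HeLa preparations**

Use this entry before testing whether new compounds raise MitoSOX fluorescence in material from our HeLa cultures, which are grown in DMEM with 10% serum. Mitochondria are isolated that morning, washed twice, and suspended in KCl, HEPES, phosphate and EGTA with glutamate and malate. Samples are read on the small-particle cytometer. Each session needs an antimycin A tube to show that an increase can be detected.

1. Confirm the sample type. In intact glycolytic cancer cells, glucose can mask the response to several hours of rotenone plus antimycin, so treatment may require glucose-free medium. These washed mitochondria have neither glucose nor cytosolic glycolysis. Use the ordinary control, without starving the source cultures.
2. Divide the suspension into unstained, vehicle and antimycin tubes at equal protein concentrations, so that background and induced fluorescence can be compared fairly.
3. Keep glutamate and malate in every tube, because the respiratory chain needs a supply of electrons to make superoxide.
4. Add MitoSOX to the vehicle and antimycin tubes at the concentration titrated for this preparation. Excess dye can disturb mitochondrial function.
5. Add 1 µM antimycin A or matching solvent directly to the buffer. Blocking complex III promotes electron leakage within minutes, so a long incubation is unnecessary.
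6. Incubate for 10–20 minutes at 37 °C in the dark, and read at matched times because oxidized dye accumulates.
7. Verify that the antimycin median clearly exceeds vehicle before testing compounds, since inhibitor responses differ among labs and preparations.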